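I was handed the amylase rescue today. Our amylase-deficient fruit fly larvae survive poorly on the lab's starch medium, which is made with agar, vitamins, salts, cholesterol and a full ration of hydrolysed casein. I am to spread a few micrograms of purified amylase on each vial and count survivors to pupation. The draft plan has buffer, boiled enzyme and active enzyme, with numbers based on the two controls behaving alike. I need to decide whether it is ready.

Could the boiled amylase keep larvae alive by feeding them? That can happen when poor digestion leaves an animal short of protein it can reach, as with leaf protein shut inside cell walls. My larvae already get a full ration of hydrolysed casein, which they need no amylase to use. A few more micrograms of protein will make no practical difference.

I will keep the three groups and the planned numbers. After checking that the boiled stock no longer digests starch, I will randomise the vials and compare survival, allowing for shared vials.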